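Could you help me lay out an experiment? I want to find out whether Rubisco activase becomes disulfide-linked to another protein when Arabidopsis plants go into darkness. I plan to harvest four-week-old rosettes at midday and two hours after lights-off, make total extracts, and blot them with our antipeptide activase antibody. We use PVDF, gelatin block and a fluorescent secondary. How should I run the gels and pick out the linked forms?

Compare reduced and unreduced lanes, but expect a misleading band near 50 kDa. Omitting reductant strengthens a signal at the Rubisco large subunit (RbcL), probably through nonspecific antibody binding. Simply picking slower bands that fade with reductant would count it as a complex.

Extract each harvest without reductant and split it. Bring one aliquot to 2.1 M 2-mercaptoethanol and add an equal volume of water to the other. Run them with empty lanes between them, blot, and overlay the antibody signal on a total-protein stain. Provisionally score anything coinciding with RbcL as background. The activase isoforms, at about 43 and 46 kDa, remain readable below it.

A real complex could share that position, so if the band matters, obtain an activase knockout and run it unreduced with equal RbcL loading. A band that persists at full strength is off-target, one that disappears depends on activase, and one that weakens may be a mixture. Look for a partner only if the band is missing from the knockout and independently shown to contain activase.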